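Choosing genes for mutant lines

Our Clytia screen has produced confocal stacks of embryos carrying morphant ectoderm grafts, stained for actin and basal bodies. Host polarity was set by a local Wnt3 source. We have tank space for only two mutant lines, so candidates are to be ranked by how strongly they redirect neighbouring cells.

1. Before viewing basal bodies, inspect actin in three dimensions. Flag protrusions, rosettes and borders ringed by elongated cells, because incompletely integrated grafts can become aboral poles and turn distant cells without any knockdown.
2. Rank genes using only flush, unflagged grafts against matched controls, or you may select for poor healing. Report flagged frequencies separately.
3. Check every side, since core polarity knockdowns reverse aboral neighbours but spare oral and lateral ones. Evidence is limited, so confirm hits in injected mosaics.
4. Retest negatives lying near Wnt3, because proximity can mask reversal.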